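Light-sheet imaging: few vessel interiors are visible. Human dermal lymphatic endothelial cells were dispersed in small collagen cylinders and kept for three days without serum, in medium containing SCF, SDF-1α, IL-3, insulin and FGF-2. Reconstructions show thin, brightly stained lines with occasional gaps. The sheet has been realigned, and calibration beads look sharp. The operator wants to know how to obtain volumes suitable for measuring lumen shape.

The images are probably accurate. These factors alone leave lymphatic cells mainly as cords that seem to fragment, which better optics cannot fix. Cast fresh cylinders and include four regression-opposing drugs in their very first medium: forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Replenish factors and drugs after two days. Open, interconnected tubes should emerge by 48–72 hours, with no VEGF-C or phorbol ester. Because support is mainly visual and from a single laboratory, compare optical sections against a drug-free cylinder.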